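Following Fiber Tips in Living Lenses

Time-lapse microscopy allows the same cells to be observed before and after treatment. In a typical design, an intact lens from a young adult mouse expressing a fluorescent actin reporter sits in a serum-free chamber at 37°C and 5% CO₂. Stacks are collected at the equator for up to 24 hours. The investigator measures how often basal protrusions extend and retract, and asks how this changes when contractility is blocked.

The chamber medium helps set the activity being filmed, because FGF restrains Rac-dependent protrusions. Supply FGF2 at about 1 ng/mL throughout the recording, in supplemented M199 containing 0.1% BSA. Concentrations of 5–25 ng/mL already quiet the tips and pack them more closely. The roughly 100 ng/mL that differentiates epithelial explants is therefore a poor model, although its effects here are extrapolated. Medium lacking FGF2 errs the other way and produces excess protrusions.

Validate the baseline before collecting movies, as the evidence for these doses is chiefly descriptive. Fix a vehicle lens after a day in the chamber, stain it with phalloidin, and compare it with one fixed at dissection. Moving posteriorly from the fulcrum, both should display smooth hexagons and then lamellipodia. If they disagree, select the best of 0, 0.5, 1 and 5 ng/mL. Even 1 ng/mL may reduce normal lamellipodia somewhat.

Inhibitors call for similar restraint. Begin (S)-nitro-blebbistatin at 40 µM, since 50 µM produces abnormal fibers, and titrate any other blebbistatin independently. Recordings beyond a day require fresh validation.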